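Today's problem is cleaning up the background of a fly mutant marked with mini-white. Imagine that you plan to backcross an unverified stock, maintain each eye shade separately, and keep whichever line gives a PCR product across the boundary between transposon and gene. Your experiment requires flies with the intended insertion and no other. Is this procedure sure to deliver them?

No. It establishes that your allele is present, but it cannot establish that it is alone.

Consider first what happens without it. A stock can harbour a second insertion that separates during backcrossing and gives darker eyes. Pick the reddest flies and you can throw your allele away. Pool all the coloured ones and you have a mixture. Both lines can be homozygous lethal, so lethality won't warn you. We know this from one stock, and nobody has established how common it is, so don't assume that pale is correct either.

So do backcross carrier females for at least six generations, with one line per shade. Test single flies with one primer in the transposon and one in the flanking gene. Run a transposon-internal reaction and a genomic control too, and include the original and recipient strains.

Now, what could escape? A tightly linked second insertion could, as could one giving a similar colour. Since your experiment depends on excluding these, keep the junction-positive line and then try copy-number measurement or insertion mapping on it.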